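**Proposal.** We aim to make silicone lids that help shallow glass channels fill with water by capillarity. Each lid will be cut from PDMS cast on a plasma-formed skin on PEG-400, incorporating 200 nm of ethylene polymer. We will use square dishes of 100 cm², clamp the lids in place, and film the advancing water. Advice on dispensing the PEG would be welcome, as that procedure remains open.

**Review.** The open step sets how far a fragile membrane will lie above solid ground when material is poured onto it. Membranes formed on liquids often wrinkle, and the bottoms of the wrinkles can probably pass a load to the floor if it is close. Otherwise, the membrane is liable to rupture and go under.

For a PEG skin beneath uncured PDMS, failure sets in at around 50 μm of liquid, or only half a millilitre in your dishes. Beyond that, your lids would be water-repellent silicone. Filling would be slower than intended or might stall, and the channel geometry would probably get the blame.

The proposal should commit to 20–30 μm of PEG, obtained by drainage and verified by mass. I suggest this wording: "Dishes will be activated with Ar/O2 plasma, weighed, and flooded with 10 g of PEG-400. They will be drained under vacuum with their openings pointing downward at about 35°, initially for 60 minutes. The time will be adjusted until 0.22–0.34 g remains."

That starting time comes from smaller, round dishes, so allow a few runs to establish yours. Cast only where the plasma leaves a matte skin without gaps, and check contact angles across the rinsed sheet before cutting lids.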